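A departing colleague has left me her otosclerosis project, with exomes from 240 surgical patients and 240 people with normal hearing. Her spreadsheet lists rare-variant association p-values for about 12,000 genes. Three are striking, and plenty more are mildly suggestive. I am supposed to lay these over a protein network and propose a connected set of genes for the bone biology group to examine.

My main decision is the length of the input list, because HotNet2 does little more than keep its connected members. Three genes would leave nothing to discover and may not run. With 50 or more, over half of what comes back could be noise. I'll therefore take network genes with Benjamini-Hochberg q < 0.5, and if that yields fewer than 20, which I expect, I'll take the leading 20 regardless of significance. Those start with heat −log p, and all others start at zero. Connectivity can then help sort out the suggestive ones.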